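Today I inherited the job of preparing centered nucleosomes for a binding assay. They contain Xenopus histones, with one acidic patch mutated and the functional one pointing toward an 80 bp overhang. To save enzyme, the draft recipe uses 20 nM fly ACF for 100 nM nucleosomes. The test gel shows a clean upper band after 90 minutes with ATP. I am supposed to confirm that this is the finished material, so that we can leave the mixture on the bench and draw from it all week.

I cannot approve this from a 90-minute gel. ACF works in pairs, so at most a tenth of these particles carry a pair at once. They could linger centrally, then creep toward the far end while we use them. I will check aliquots at 4, 17, 48 and 90 hours beside a tube containing 100 nM ACF and 40 nM nucleosomes, which should show the destination early. The timing is only roughly known, so I will call nothing finished until well-separated late aliquots agree with each other and with that tube.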